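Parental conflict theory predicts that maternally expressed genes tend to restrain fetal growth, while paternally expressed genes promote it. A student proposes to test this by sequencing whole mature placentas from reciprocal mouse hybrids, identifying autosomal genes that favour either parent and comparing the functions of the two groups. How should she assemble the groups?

Mature placentas include maternal cells lying against invasive trophoblast.

1. Does correcting against bulk maternal tissue make her groups trustworthy? No. Some genes those cells express remain strongly maternally biased, so her maternal group could partly describe the mother's cell functions.

2. Are those genes necessarily false calls? No. Contamination is the leading explanation, but truly imprinted genes, including Tfpi2, share that location.

3. What should enter her test? She should use validated genes, report new maternal candidates as unresolved, and leave them out until their bias is traced to fetal transcripts.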